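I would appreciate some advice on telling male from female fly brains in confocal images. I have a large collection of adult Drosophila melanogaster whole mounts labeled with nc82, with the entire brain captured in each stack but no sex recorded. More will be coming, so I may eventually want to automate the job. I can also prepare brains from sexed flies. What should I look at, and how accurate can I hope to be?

Most people compare antennal lobe glomeruli such as DA1, but that skips the strongest evidence and can leave accuracy near 85%. The best cues are protocerebral regions that straddle conventional compartments. Total male-enlarged volume separates the sexes by roughly six standard deviations, assuming similar spread in each. For a separation d, ideal accuracy is Φ(d/2), where Φ is the standard normal cumulative distribution, so the ceiling is above 99%. You can see the difference in unprocessed slices.

Begin by making a training set from sexed flies, giving both primary and secondary antibodies two to three days each at 4°C. Compare the sexes one optical section at a time, at corresponding depths.

Spend most of your effort on three structures. The ring wraps around the mushroom body peduncle and is wider in males. The arch crosses the dorsal protocerebrum over the central complex and is thicker in males. Their meeting point, the lateral junction, is also enlarged. After these, inspect the pars intercerebralis region on the dorsal midline for the same enlargement. Bigger DA1 glomeruli and medial gamma lobe tips can back up a male call, while female-enlarged regions add little.

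Before scoring unknowns, classify a new batch of sexed brains blind. Expect almost no mistakes, although that expectation rests on a single laboratory's experience. Anything worse should send you back to your landmarks, the condition of the dorsal tissue and the depth of staining.

To automate, nonrigidly register about 40 brains per sex to a template averaged from both sexes. Run voxelwise t tests on the Jacobian determinants, which measure local volume, and permute the labels to set a threshold with a brain-wide error rate of 0.05. Sum each brain's volume within the male-enlarged mask, place a cutoff between the sexes, and validate on independent brains.

Either route reads sexual differentiation, so females lacking transformer function or expressing male Fruitless can be called male.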